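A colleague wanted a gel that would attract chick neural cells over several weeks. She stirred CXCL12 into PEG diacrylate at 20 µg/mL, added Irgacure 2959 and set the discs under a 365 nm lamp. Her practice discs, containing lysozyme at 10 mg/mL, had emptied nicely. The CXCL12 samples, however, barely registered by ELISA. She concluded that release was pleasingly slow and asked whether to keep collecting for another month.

Waiting is unlikely to help. Curing radicals probably damage or tether a little protein, which concentrated lysozyme hides, but dilute cytokines can lose almost everything. She should cure protein-free 10% PEG diacrylate with 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows the escape of positive proteins. After five days of washing in PBS, she should sterilise, rinse and soak the discs in five volumes of 2 µg/mL CXCL12 for 24 hours at 37 °C. Evidence covers only IL-4 in vitro, so she must pilot CXCL12 uptake, release and activity.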